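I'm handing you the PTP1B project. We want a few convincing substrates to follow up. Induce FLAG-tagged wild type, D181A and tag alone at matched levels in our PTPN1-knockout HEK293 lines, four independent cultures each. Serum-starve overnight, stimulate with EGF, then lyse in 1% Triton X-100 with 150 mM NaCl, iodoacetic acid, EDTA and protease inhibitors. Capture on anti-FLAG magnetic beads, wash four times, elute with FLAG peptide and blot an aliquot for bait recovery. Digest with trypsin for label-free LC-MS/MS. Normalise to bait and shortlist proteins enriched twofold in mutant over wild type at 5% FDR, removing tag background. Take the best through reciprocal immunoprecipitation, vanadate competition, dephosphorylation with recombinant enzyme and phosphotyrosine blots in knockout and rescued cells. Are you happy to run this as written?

A substrate has to be phosphorylated, caught by the bait and held through the washes before it can reach your shortlist. EGF supplies the phosphorylation, albeit with a bias towards its own pathway, which is acceptable when you want only a few good candidates. D181A lacks the general acid needed for efficient turnover, so it retains proteins that wild type releases, and the knockout removes competition from endogenous enzyme.

The reagent I considered hardest is iodoacetic acid, because it alkylates the catalytic cysteine that trapping requires. That would be damaging if you were adding the trap to an unquenched lysate. Here, however, complexes form in living cells, and bound substrate shields the active site. Alkylation mainly disables empty bait and other tyrosine phosphatases, preserving phosphotyrosine and limiting binding after lysis. EDTA stops further kinase activity, and you have rightly omitted vanadate, which would compete for the site.

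Material could also be lost in the pellet or washes. PTP1B is anchored in the endoplasmic reticulum, but 1% Triton should solubilise it, and the eluate blot will reveal poor recovery. Four washes may shed weak substrates, which costs coverage without undermining those that remain. Missing the phosphopeptides during mass spectrometry matters little, since the other peptides identify and quantify each protein.

At the comparison stage, matched expression and bait normalisation guard against unequal capture, while tag alone identifies bead and antibody binders. Some enriched proteins will probably be passengers, such as adaptors riding on trapped EGFR, and these could survive both reciprocal immunoprecipitation and vanadate competition. However, your recombinant enzyme assay asks whether the candidate itself is dephosphorylated, and the knockout and rescue blots ask whether its phosphorylation depends on PTP1B in cells. Together, those make it unlikely that a mere passenger would be accepted.

I am happy to run this as written. I am fairly confident in the design, and the main remaining risk, missing transient or scarce substrates, is tolerable for your aim.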